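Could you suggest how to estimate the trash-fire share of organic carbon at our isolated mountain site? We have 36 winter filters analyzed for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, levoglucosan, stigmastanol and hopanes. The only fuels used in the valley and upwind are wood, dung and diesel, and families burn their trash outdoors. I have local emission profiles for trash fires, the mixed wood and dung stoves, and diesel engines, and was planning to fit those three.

Go ahead with those three profiles. Trash estimates can become inflated, despite triphenylbenzene, when locally burned natural gas or LPG is left out and its PAHs get assigned to other sources. Your area runs on wood, dung and diesel, so there is no gas contribution to reassign and no reason to add that profile. Run the usual uncertainty-weighted chemical mass balance, then check collinearity, marker residuals, R² and χ². Divide the fitted trash carbon by measured organic carbon, and report that share with its uncertainty and its sensitivity to profile choice.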